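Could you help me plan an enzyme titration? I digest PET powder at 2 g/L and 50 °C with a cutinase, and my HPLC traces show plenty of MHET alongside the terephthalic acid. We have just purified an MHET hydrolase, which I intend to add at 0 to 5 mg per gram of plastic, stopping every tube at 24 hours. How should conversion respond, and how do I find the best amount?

Sample every dose at 12, 24, 36 and 48 hours, because the ranking can reverse. Even a little free MHET hydrolase can slow depolymerization immediately, while removing inhibitory MHET pays only after it would have accumulated. Expect conversion to fall with dose at 24 hours, despite purer product, with an intermediate optimum emerging around 48.

Hold cutinase constant and add 0, 1/6, 1/3, 1/2 and 1 molar equivalent. Divide each conversion by the matching cutinase-only value, and choose at your harvest time. Results differ between laboratories, so verify this pattern with your pair.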